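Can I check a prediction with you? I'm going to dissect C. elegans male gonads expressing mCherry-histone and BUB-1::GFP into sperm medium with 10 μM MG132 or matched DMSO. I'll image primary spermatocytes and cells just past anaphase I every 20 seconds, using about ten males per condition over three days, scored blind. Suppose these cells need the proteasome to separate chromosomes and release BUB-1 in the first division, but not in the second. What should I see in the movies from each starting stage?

I'll follow BUB-1 first. It loads onto chromosomes in meiosis I, leaves at anaphase, and reloads for meiosis II. Cells already past anaphase I have completed the step you suppose needs the proteasome, so they can reveal the second division's behaviour.

My main question is how quickly MG132 arrives. Dissected spermatocytes have no cuticle or eggshell barrier, so I'd roughly expect action within minutes. Cells on the brink of anaphase I may escape, but earlier ones should be caught. Arrested primary cells in the same mount, at comparable exposure times, would show that second divisions aren't simply outrunning the drug.

Could bleaching mimic release? It would cause gradual fading, also visible in arrested cells, whereas release should be abrupt and coincide with the histone masses separating. I doubt you would confuse them.

I therefore expect MG132-treated primary spermatocytes to stall at metaphase I, with unseparated chromosomes retaining BUB-1::GFP, and never reach the second division. Cells starting just past anaphase I should reload BUB-1, align their chromosomes, then lose the signal and separate chromatids much as controls do. In DMSO, both stages should progress, releasing BUB-1 at each anaphase.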